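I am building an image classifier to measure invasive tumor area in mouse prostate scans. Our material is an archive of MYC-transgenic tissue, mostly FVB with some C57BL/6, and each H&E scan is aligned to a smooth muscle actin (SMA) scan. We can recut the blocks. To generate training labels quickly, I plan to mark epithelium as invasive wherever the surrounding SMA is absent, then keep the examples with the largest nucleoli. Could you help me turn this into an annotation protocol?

The most important change is to base your carcinoma labels on infiltration together with complete basal cell loss. With MYC, cribriform prostatic intraepithelial neoplasia (PIN) often has almost no SMA but usually retains some basal cells. Your current labels would teach the classifier to call that precursor invasive.

1. Recut adjacent sections for H&E, SMA, and keratin 5 or p63. Accept a basal stain only if benign glands are positive. Luminal keratins will not separate the classes.
2. Use SMA gaps to flag borders, especially around cribriform glands. Have an annotator inspect each for flattened basal cells.
3. Label polarized, atypical columnar epithelium with open lumens and a mostly intact basal layer as PIN.
4. Label multilayered, unpolarized epithelium that bridges the lumen as cribriform PIN if it keeps some basal cells and stays out of stroma, however little SMA remains.
5. Label small buds or nests passing into stroma through SMA gaps as apparent microinvasion, and tag their basal status.
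6. Label glands infiltrating stroma or fat without any basal cells as unequivocal carcinoma, after confirming the absence on another level. Keep this output separate from microinvasion.
7. Remove the nucleolar filter. Microinvasion emerges from cribriform lesions with less atypia than PIN, so the filter would discard your earliest invasive examples. Do not replace it with Nkx3.1 loss or brighter MYC, and treat nearby lymphocytes as supportive only.
8. Compare labels with age. In the lower-expressing probasin line, ventral microinvasion appears at around twelve months, so frequent carcinoma much earlier calls for rechecking the basal stains. The higher-expressing line progresses faster.

These definitions come from descriptive observations in FVB mice and have no validated size cutoffs. Before annotating the whole archive, label a pilot batch with and without basal stains, estimate the overcalling, and freeze your rules. Validate the C57BL/6 material separately before pooling it.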